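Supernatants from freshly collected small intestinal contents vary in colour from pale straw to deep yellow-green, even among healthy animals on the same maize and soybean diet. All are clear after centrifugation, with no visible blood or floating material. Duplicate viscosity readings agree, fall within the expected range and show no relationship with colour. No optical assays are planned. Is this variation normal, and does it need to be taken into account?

Yes, this variation is normal, and you don't need to account for it in your viscosity results.

The colour comes mainly from bile pigments, with bilirubin contributing yellow and biliverdin green, along with some yellow from the maize. Bile enters the intestine intermittently and is diluted by varying amounts of feed, water and secretions. Healthy animals on the same diet can therefore give quite different shades, depending on when they last ate and exactly where the sample was taken. The colour may also shift on standing as the pigments react to air and light.

These pigments are small molecules at low concentrations, so they colour the liquid strongly without measurably thickening it. Viscosity depends mostly on large dissolved molecules such as soluble fibre and mucins. Your clear supernatants, agreeing duplicates and lack of any relationship with colour all fit that explanation.

Keep all the samples in the analysis, including the darkest, and carry on with your current method.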